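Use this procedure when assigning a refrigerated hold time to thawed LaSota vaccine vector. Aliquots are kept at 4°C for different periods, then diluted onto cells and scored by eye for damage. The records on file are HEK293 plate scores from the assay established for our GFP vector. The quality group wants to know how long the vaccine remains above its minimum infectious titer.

The usual first move is to plot the existing titers and see where they cross the limit. However, titers that read low can shorten the hold time needlessly.

1. Retitrate every time point on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin. Vaccine-infected HEK293 may display only lone rounded cells, and DF-1 may display nothing.
2. Include fresh vaccine as the positive control, because a readable GFP vector does not vouch for another construct.
3. Score clumping or monolayer breakup on days 4 and 7 against trypsin-matched mocks, so that background changes are excluded.
4. Compute log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Use the last all-positive dilution's log10 reciprocal for x, the log10 step for d, the summed positive fractions from that dilution inclusive for S, and inoculum mL for V.
5. Fit log titer against time using triplicate plates, since titers scatter by about a third. Set the hold time conservatively before the crossing.
6. Check alternative cells and media with this vaccine, as the basis for preferring Vero is slim.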